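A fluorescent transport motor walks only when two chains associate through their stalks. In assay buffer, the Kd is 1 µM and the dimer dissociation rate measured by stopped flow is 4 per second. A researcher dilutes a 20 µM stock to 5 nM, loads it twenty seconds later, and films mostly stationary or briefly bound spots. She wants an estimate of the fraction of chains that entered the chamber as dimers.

Dimers form at rate k_on·M², where M is free monomer, and disappear at rate k_off·D. After a large dilution, excess dimers therefore decay approximately as exp(−k_off·t). Concentrated stocks can supply extra walkers when loading outpaces this decay. Here the measured rate gives k_off·t = 80, so no excess survives and ordinary equilibrium applies.

Balancing the rates gives D = M²/Kd. Substituting into total concentration C = M + 2D yields M = (Kd/4)(√(1 + 8C/Kd) − 1), or 4.95 nM. About 1% of her chains entered as dimers.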